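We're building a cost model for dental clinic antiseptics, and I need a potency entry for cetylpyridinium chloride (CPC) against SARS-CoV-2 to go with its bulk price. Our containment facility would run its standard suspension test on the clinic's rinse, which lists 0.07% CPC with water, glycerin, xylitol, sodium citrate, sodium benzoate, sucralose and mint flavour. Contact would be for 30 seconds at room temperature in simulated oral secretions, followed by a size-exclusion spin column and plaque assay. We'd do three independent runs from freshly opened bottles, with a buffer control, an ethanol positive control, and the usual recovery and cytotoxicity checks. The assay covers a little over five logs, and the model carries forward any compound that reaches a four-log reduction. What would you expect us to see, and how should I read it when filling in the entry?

A suspension test measures the activity of a finished product, but your model will attach the result to a bulk compound. That transfer works only if the other ingredients leave CPC's activity unchanged, and I doubt you can assume that here.

CPC is a cationic surfactant that must be available to enter the viral envelope. At 0.07% it is about 2 mM, while even 0.1% sodium benzoate would be about 7 mM. Benzoate is an aromatic anion that can associate with cetylpyridinium and encourage micelle formation, lowering the free concentration. Citrate and flavour oils may add to this, and proteins in the simulated secretions will bind a further share. A clear, correctly labelled rinse could therefore act too slowly to finish the job in 30 seconds.

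The assay itself worries me much less. The spin column limits continued killing after contact, the recovery and cytotoxicity checks cover virus loss and cell damage, and five logs is enough range for your threshold. Fresh bottles make deterioration unlikely. However, all three runs would share any formulation effect, and neither buffer nor ethanol would expose it.

My best guess is a real but incomplete reduction of around two to three logs, with CPC alone doing better. I hold that loosely because the excipient concentrations are unknown, but the risk is that your model discards a useful compound on the strength of one recipe.

Ask the facility to include 0.07% pure CPC in water in the same three runs, with identical secretions, timing and checks. Use that value beside the bulk price, as a lower bound if no plaques remain, and record the rinse result under the product's name. If pure CPC reaches four logs and the rinse does not, carry CPC forward. If both fall short, enter it as below threshold at this concentration and contact time.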